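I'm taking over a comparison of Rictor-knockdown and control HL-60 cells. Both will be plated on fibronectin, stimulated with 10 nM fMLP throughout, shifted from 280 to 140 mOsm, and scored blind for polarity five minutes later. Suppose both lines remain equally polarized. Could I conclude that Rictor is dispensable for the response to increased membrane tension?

That would mean comparing two responses without knowing that either had been provoked. If a system neutralizes a challenge upstream, versions with and without a downstream component can look identical.

Both lines might accommodate this much water, perhaps by drawing on surplus membrane, and I'd dismiss Rictor without having tested it.

So no. Stimulated HL-60 cells can maintain tether force and polarity at 140 mOsm, whereas 70 mOsm drives force up and destroys polarity. This doesn't hold in every lab's hands, so I'll check both lines with one, two and three volumes of water at fixed fMLP. I'll measure the same cells before and five minutes after, since different starting tensions can converge under strong shock. Then I'll compare polarity at the gentlest dose that reliably raises force in both.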